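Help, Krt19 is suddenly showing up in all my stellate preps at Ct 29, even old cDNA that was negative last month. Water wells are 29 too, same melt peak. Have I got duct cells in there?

This is almost certainly contamination, since duct cells can't explain positive water wells. Krt19 amplicon in a shared reagent is likeliest, given the uniform Ct.

1. Run water controls with all fresh reagents, then swap in the old primers, water and master mix individually. Discard whichever restores the signal.
2. If the fresh set is positive too, reorder the primer stocks, clean with 10% bleach followed by water, and use filter tips and borrowed pipettes at another bench.
3. If it persists, run the product on a gel beside a true positive. A smaller band suggests primer dimer, so lower the primer concentration or redesign.

Once the blanks are clean, retest your cDNA, remaking any that stays newly positive. Aliquot the new reagents, and never open finished plates where you set up.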